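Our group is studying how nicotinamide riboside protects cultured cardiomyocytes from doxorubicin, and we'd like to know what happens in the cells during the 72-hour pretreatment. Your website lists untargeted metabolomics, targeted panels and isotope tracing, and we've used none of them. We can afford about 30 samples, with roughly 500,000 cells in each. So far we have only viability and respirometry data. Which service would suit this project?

I'd choose a targeted panel covering NAD+ metabolism, ideally with ATP, ADP, AMP and glutathione. It shows whether nicotinamide riboside (NR) raises NAD+ and shifts energy or redox balance, and 500,000 cells is usually enough.

Compare NR and vehicle at 6, 24 and 72 hours in four independent cultures, making 24 samples. Use the other six for medium, since serum can degrade NR to nicotinamide. Keep the interval between feeding and harvest consistent, and count parallel wells for normalization.

Confirm the extraction protocol with us first, because NADH and NADPH degrade easily. Expect a quick cold rinse, immediate quenching and storage at −80 °C.

Untargeted metabolomics is better if NAD+ changes don't explain protection. Save tracing for asking how NR becomes NAD+, or which fuels drive respiration changes.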